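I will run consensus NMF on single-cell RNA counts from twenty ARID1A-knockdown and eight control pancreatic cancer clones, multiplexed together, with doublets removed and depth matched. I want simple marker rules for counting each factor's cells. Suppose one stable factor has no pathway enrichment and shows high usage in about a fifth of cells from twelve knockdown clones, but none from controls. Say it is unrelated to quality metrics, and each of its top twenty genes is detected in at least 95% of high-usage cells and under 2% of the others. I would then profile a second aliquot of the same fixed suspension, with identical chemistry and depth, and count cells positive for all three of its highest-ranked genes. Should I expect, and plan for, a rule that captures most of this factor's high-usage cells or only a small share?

Requiring three genes at once gives each cell three chances to be missed, and with sparse single-cell counts that can be costly. A gene can rank highly in a factor while being detected in only a minority of its cells. Here, though, each marker is missing from at most 5% of high-usage cells. Even if the three sets of misses never overlap, I lose at most 15%, so the rule captures at least 85% in the first aliquot without any assumption of independence.

Could false positives swamp the count? If the clones contribute similar numbers, a fifth of the cells in twelve of twenty-eight clones is about 860 in every 10,000, of which I would catch at least 730. Fewer than about 185 of the remainder could pass, and approaching that ceiling would require stray detections of all three genes to fall in the same cells. True members would make up about four fifths of my count at worst, and probably much more.

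The lack of pathway enrichment makes the factor harder to name, but has no bearing on whether its genes can be detected. A technical origin is also unlikely, since the factor is stable and unrelated to quality metrics, doublets are gone, and the controls were processed in the same pool. Ambient RNA from that pool would hardly confine itself to twelve knockdown clones.

That leaves the transfer to new cells. I will have chosen the genes and measured their detection in the same data, which flatters them slightly. But all twenty perform this well, so the top three are no lucky pick. The second aliquot also shares the fixed suspension, chemistry and depth, leaving little room for the cell states or detection rates to shift.

I would expect the rule to capture most high-usage cells, around 85% or more, allowing a few points for sampling. I am confident of that, though it says nothing about the factor's biological meaning, and I will use the three-gene rule as planned.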